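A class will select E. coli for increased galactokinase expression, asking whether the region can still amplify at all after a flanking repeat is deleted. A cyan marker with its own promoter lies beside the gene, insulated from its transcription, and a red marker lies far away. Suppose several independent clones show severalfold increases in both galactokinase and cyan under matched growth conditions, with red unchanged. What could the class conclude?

The event is being detected through a side effect, and such tests overlook cases in which the side effect fails to follow. Yeast colonies can likewise carry a correctly repaired nutritional gene yet, for reasons unknown, miss being counted on selective plates. Here, duplications ending between galactokinase and cyan would be selected unseen, and could pass for promoter mutations.

Such clones may well be present. To mislead, however, they need a conclusion that rests on an unchanged marker, and this class asks only whether amplification ever occurs. Its answer rests on the bright clones. Two separately expressed neighbours have risen together, while steady red argues against a general rise in expression. Finding further amplifications among the dim clones could only reinforce that evidence.

The class should read the fluorescence in the ordinary way and report that it supports continued amplification without the repeat. The dim clones need no further testing for this purpose.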